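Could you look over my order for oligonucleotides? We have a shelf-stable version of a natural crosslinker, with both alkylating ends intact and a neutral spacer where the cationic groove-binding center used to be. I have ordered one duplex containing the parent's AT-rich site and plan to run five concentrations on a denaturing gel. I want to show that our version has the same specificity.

Add matched duplexes with one and two central GC substitutions. The cationic center may both attract AT-rich DNA and exclude guanine, so removing it could reverse the preference. Your only duplex might barely react while a GC version crosslinks well.

Run both compounds across the set at the same pH, each below saturation on its best substrate. Divide crosslinked intensity by crosslinked plus uncrosslinked intensity, and rank sites within each compound. Claim equivalence only if rankings, rejected sites and mapped reacting bases agree. Reversal has limited supporting evidence, so let this panel decide.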